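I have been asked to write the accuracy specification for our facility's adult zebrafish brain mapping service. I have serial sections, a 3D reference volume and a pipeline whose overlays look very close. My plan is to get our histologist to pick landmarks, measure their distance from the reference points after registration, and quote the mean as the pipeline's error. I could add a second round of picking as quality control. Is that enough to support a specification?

I should test both the histologist and the pipeline on a stack with known transforms before quoting anything. My planned mean includes her placement error, and a second round would miss any offset she makes every time. In mouse hindbrain simulated from an atlas and accurately registered, expert error can be several times algorithm error. For zebrafish, that is a risk I need to check.

I'll reslice our reference obliquely at our section spacing, add small rotations, shifts and warps from real registrations, alter the contrast and keep every transform. She will pick 20 scattered landmarks blind, and the pipeline will register the same stack. Scoring each against the true mapping gives me their separate errors.

Then she'll pick those landmarks in real fish. A real score near her simulated error probably reflects her limit. A much larger one sends me to the overlays, and a clearly smaller one means revising the simulation.

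The specification will list annotator, algorithm and combined errors, with the simulated algorithm figure described as probably optimistic.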